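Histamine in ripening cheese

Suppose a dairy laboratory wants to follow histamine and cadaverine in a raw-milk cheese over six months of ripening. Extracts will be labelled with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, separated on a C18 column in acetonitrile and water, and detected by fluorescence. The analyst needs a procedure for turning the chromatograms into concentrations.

Under these conditions, fully labelled histamine gives three widely separated peaks. They have matching fluorescence spectra and the same doubly labelled mass, probably because tautomerism of the imidazole ring produces isomers. Cadaverine gives one peak, as do putrescine, spermidine and spermine. The habit of dismissing extra peaks as impurities or partial labelling would therefore leave two real histamine peaks unassigned.

First, label and inject each amine alone. Run histamine at two concentrations beside a reagent blank, recording the whole gradient with excitation at 350 nm and emission at 486 nm. Look closely, since its total response in pure standards is only about a sixth of putrescine's. Peaks that grow with concentration and are missing from the blank come from the standard. An [M+H]+ ion at m/z 640–641 distinguishes doubly labelled histamine from impurities and partly labelled material.

Second, examine the separation in a mixed standard. With 40–80% acetonitrile over 25 minutes, the histamine peaks span about eight minutes, and the last follows cadaverine by about half a minute. Aim for a resolution of at least 1.5 between this pair, because overlap affects both results. Resolution is twice the difference in retention times divided by the sum of the baseline widths.

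Third, add the three histamine areas in every standard and extract, and plot the standards' totals against concentration. The sum calibrates linearly, although it has not been shown to outperform a single peak. It could be biased if the peaks respond differently and their proportions change. Check linearity and injection repeatability, expecting a relative standard deviation near 4%.

Finally, spike some cheese extract and compare each peak's share with its share in the standards. Compare calibration slopes too. Fish matrix alters them enough to call for standard addition, so check whether your cheese does. If shares and slopes agree, read histamine from the summed calibration and cadaverine from its single peak.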